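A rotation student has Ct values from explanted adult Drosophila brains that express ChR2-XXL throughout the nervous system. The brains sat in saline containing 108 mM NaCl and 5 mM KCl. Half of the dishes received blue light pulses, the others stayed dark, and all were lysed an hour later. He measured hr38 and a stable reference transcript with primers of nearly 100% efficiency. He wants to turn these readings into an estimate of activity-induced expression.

The readings reflect the mRNA present at lysis, so first consider whether it had time to accumulate. An hour falls short when the stimulus is high KCl, around 85–90 mM, for which about 90 minutes is appropriate. This bath contains an ordinary 5 mM, and light drives the firing. Optogenetic induction is well developed at one hour even in explants, so the standard calculation applies to these samples.

Suppose a reaction starts with N copies and doubles them each cycle. It crosses a threshold T when N × 2^Ct = T, which gives N = T × 2^(−Ct).

Dividing hr38 by the reference cancels differences in RNA input. That ratio is proportional to 2^(−ΔCt), where ΔCt = Ct(hr38) − Ct(reference).

Dividing the illuminated ratio by the dark ratio cancels the threshold constants. Thus fold induction = 2^(−ΔΔCt), where ΔΔCt = mean ΔCt(light) − mean ΔCt(dark).

He should treat each independent dish as one replicate, calculate a confidence interval for ΔΔCt, and convert its endpoints in the same way. The dark dishes already account for time spent in saline.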